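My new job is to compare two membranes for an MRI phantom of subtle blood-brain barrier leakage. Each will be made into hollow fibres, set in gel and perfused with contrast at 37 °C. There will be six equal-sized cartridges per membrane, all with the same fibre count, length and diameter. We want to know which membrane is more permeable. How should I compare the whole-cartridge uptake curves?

Patlak slopes are the natural choice, though they measure permeability multiplied by exchange area. To mislead me, that area would have to differ between the things compared.

In brains it can, which is why regional contrasts are reported with and without plasma volume. Even then, fewer, wider lesion vessels can make adjustment conceal leakiness, and with labs divided over lesion plasma volume, each cohort needs checking.

Here, count, length and diameter fix both the wall area and the lumen volume, and all three match. Area cancels from the comparison, leaving the ratio of slopes as the ratio of permeabilities.

I'll fit one Patlak slope per cartridge, compare the two groups directly, and report the difference with its confidence interval. No volume covariate is needed.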